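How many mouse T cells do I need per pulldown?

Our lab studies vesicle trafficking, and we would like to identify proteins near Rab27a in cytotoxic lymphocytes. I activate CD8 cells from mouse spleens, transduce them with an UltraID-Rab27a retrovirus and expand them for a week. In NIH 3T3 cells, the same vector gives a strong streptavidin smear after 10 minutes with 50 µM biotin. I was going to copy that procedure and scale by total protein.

Find out whether the cells label before settling on a number. In expanded human T cells, your fibroblast conditions can yield no detectable signal, and it can take up to 500 µM biotin and several hours. Yours may behave similarly, in which case extra lysate would mostly supply extra background. Competition from the cells' own demand for biotin is a possible but untested cause, and the human values need fresh titration in mouse cells.

Set up four small cultures at 37°C, covering 50 and 500 µM at both 2 and 16 hours, and treat the high overnight dose as your leading candidate. Add your 10-minute condition for reference. Keep their normal biotin-containing medium, because depletion can stress T cells. Make the stock aqueous, as 50 mM in DMSO would bring in 1% solvent.

Blot these beside untransduced and GFP-UltraID cells, all with and without supplementation. Pick the lowest, briefest treatment that produces a clear biotin-dependent pattern specific to Rab27a while preserving viability, CD69 levels and cytokine production. Then estimate cell numbers from a small pulldown of thoroughly washed cells.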